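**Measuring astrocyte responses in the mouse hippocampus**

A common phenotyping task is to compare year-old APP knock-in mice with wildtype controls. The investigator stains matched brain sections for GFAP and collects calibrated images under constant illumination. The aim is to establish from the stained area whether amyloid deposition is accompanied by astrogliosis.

GFAP can accumulate around plaques while declining between them. Whole-hippocampus coverage may consequently be lower than in controls despite conspicuous reactive clusters.

Measure each uniformly thresholded mask twice, first intact and then after discarding objects smaller than a fixed cutoff. Start at 1400 µm² and confirm on pilot images that mainly clusters survive. Express both areas as percentages of region area, and tabulate them by subregion, because total and clustered coverage can change in opposite directions.

Not all laboratories see this divergence. Verify your result against the original images and at slightly different settings.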